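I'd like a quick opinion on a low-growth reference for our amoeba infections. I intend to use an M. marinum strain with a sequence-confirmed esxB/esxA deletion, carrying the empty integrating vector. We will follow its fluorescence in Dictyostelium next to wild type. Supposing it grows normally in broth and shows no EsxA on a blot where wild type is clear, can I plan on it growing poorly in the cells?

An absent EsxA band can accompany nearly wild-type growth in amoebae when a deletion strain has had esxB/esxA restored on an integrating plasmid. That is why such complements need an infection before anyone rejects them. Your vector is empty, however, so the genes are still gone. The blank lane simply agrees with the genotype, and these deletion mutants are strongly attenuated in Dictyostelium. Expect poor growth, match its starting load to wild type as you normally would, and use it as your low-growth reference.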